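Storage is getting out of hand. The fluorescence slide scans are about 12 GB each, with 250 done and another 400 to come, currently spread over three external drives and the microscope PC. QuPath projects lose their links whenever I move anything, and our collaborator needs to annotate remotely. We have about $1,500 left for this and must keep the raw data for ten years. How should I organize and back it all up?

I'd keep one master copy on a NAS, with two backups. You're heading for 7.8 TB, so plan for about 12 TB. Ask your institution first, because subsidized research storage or hosted OMERO could be cheaper and easier to sustain for ten years.

1. Buy a two-bay NAS with two mirrored 12 to 16 TB drives (roughly $900) and two 12 TB external drives (roughly $500), checking current prices. Mirroring alone isn't a backup.
2. Create one parent folder containing raw, projects and exports folders, plus a spreadsheet linking slide IDs, samples and channels. Keep multi-file scans together.
3. Copy everything over, verify checksums before clearing the old drives, and make the raw files read-only.
4. Back up your QuPath projects, then open each and use Search in the missing-image dialog to relink in bulk. Keep the paths fixed afterward.
5. Back up nightly to one external drive. Keep the other unplugged off site and swap monthly.
6. Send your collaborator the scans on your old drives and exchange just the projects or GeoJSON annotations, with one editor at a time. Remote desktop over your institution's VPN is better if the data must stay on site.
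7. Verify checksums and test a restore yearly. Name someone responsible, and budget separately for replacement drives around year five.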